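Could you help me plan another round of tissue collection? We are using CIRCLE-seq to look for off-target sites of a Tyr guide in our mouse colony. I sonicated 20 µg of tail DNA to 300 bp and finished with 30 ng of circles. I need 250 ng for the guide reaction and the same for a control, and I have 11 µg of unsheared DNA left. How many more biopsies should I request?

Circle yield can depend heavily on how the DNA was fragmented, so scaling up your sonicated preparation may greatly overstate the tissue you need. Hold off on the biopsies. Put 4 µg in EDTA-free buffer, fragment it enzymatically to about 300 bp, and make circles as before. A few micrograms can supply a whole reaction this way, though the evidence is limited, so treat this as a pilot. Divide circle mass by input mass, then divide 500 ng by that fraction. Request tissue only if the answer exceeds your 11 µg.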